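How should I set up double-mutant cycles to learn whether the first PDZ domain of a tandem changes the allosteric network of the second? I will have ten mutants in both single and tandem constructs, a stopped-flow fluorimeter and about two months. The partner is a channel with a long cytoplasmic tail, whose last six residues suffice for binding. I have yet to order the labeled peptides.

**Best answer:** You are about to decide how much of a large molecule to keep. It is tempting to keep just enough for binding, but whatever you choose, tag included, becomes part of the system whose energetics you measure.

With only a labeled hexamer, you could mistake a feature of that one complex for a general influence of the first domain. Prominent distal couplings can drop out with a longer peptide despite similar affinity. Why is unresolved, and your tandem may behave differently, so build the comparison in from the outset.

Order four peptides: the hexamer and a native extension of about fifteen residues, each with and without the same substitution. Measure both constructs with all four. Calculate coupling as RT ln[(Kp × Kl)/(Kw × Kpl)], using the dissociation constants for the protein mutant, ligand mutant, wild-type pair and double mutant, respectively, and state that sign convention. Subtract single from tandem values at each length. Propose mechanisms involving the first domain only for differences found at both, and report the rest as ligand-specific, without calling either map the true one.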